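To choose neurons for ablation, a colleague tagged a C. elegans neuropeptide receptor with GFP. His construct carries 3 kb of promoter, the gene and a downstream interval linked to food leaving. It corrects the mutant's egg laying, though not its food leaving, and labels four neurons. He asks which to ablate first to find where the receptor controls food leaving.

Mapping finds only DNA that differs between strains, so a construct containing the interval can still lack essential regulation. This reporter fails to rescue food leaving and may miss the relevant neurons. Before ablating, he should co-inject overlapping fosmids providing about 25–40 kb on each side of the tagged gene, with single-fosmid and marker-only controls. That range comes from one locus, so he should widen it if rescue fails and trim it if rescue succeeds. He should then choose neurons from lines that restore food leaving.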